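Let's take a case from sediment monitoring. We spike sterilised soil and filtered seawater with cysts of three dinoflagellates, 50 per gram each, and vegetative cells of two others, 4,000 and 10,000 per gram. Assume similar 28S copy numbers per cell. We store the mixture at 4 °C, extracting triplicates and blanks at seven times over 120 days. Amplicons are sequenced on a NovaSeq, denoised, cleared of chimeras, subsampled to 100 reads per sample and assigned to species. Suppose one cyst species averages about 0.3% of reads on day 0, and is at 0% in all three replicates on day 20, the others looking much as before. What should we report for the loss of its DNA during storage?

I'll follow this species from the jar to the table. It supplies 50 of 14,150 cells per gram, so with similar copy numbers I expect about 0.35% of the templates. During storage its DNA could remain in intact cysts, or be released and then degraded or bound to soil. At extraction, tough cyst walls could leave some behind, and PCR could shift its share again. Those recovery biases should be broadly similar between dates, and the day 0 value is close to what I expect. Resting cysts at 4 °C are also unlikely to lose all their DNA in twenty days.

The NovaSeq should then yield many reads of this species, but subsampling discards all except 100 per sample. At 0.3%, I expect just 0.3 reads per replicate, and the day 0 average amounts to one read across all three. If nothing changes, the chance of zero in one replicate is 0.997 to the power 100, about 74%, and the chance of zero in all three is about 41%. Even zero in 300 reads gives a 95% upper limit near 1%, above the starting value. Subsampling alone easily explains the disappearance.

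Finally, I'm dividing by a total dominated by vegetative cells. If their DNA decays, the cyst share rises without any gain in cyst DNA, and if everything decays together, the shares stay the same. So the steady appearance of the other species doesn't give me an absolute reference.

I would report that the species was not detected in the day 20 subsamples and that its DNA loss cannot be estimated from these data, with no claim of complete loss or a decay rate. Most likely the DNA is still there. I would return to the full reads, where 30,000 per sample would give roughly 100 for this species, and measure actual loss as copies per gram by species-specific qPCR or digital PCR on the extracts.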